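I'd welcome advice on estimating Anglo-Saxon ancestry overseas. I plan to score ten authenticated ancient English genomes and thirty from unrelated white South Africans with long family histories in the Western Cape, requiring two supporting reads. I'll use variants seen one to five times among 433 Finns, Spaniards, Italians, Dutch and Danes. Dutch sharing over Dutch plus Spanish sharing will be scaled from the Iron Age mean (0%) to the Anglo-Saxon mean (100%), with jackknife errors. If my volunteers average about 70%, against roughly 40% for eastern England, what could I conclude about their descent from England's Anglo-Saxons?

Rare variants tend to be young and geographically local, so your index measures how much more closely someone is related to the Dutch than to Spaniards. It tracks Anglo-Saxon ancestry in England because those migrants came from the North Sea coast and are taken to be the main source of extra Dutch-like variants. The ancient genomes only set the ends of the scale.

Could anything else supply those variants in your volunteers? It certainly could. Long-established white Western Cape families commonly descend in large part from Dutch settlers who arrived from 1652 onwards, along with Germans and French Huguenots. Someone with no English ancestors at all could score 70% or more. Read filters and jackknife errors cannot correct that.

You could conclude that your volunteers have greater relative Dutch affinity than eastern English people, but neither that they are 70% Anglo-Saxon nor that they have more such ancestry. To pursue descent, first estimate their British contribution using genealogies and haplotype sharing with British, Dutch, German, French, African and Asian references. The English calibration applies only to that portion.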